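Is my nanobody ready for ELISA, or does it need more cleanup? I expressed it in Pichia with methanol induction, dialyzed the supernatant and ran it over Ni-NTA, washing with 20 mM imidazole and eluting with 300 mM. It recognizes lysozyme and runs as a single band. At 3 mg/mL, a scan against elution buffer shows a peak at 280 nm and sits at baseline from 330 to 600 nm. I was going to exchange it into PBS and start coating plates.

Sending this back for more washing just because it came from Pichia would be a mistake. That yeast can leave a yellow pigment bound to secreted proteins despite a clean gel, which calls for an on-column wash with the detergent LDAO at 1%, followed by thorough rinsing. However, the pigment absorbs broadly around 400 nm, and your concentrated sample is flat throughout 350–500 nm. There is nothing detectable for the detergent to remove. Your standard purification did its job, so exchange into PBS and coat your plates as planned.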